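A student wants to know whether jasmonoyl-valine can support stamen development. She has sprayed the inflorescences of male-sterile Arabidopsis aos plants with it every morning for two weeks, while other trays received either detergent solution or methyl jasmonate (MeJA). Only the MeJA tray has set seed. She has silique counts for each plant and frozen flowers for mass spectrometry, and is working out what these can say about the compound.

Start from what produces a silique. The compound must enter a closed bud, reach the anthers while they are responsive, and trigger signaling there. Schematically:

rescue = delivery × activity

A zero implies inactivity only if delivery was adequate.

Delivery depends on the molecule. Volatile MeJA rescues reliably, free jasmonic acid rescues poorly, and sprayed jasmonoyl-isoleucine (JA-Ile) essentially fails. Since JA-Ile is the active hormone, its delivery term is presumably near zero, although that inference rests on limited evidence. MeJA therefore cannot vouch for another polar, nonvolatile conjugate.

Nor can the frozen flowers, because:

amount extracted = surface residue + other floral tissues + responsive anthers

The total can be large when the last term is zero.

The necessary control follows. Spray at least six plants with 500 µM JA-Ile in 0.1% Tween-20 daily for two weeks. If they stay sterile, as expected, the valine result is inconclusive. She could then try application inside buds, which is unproven, and retest her candidate by that route once JA-Ile rescues reproducibly.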